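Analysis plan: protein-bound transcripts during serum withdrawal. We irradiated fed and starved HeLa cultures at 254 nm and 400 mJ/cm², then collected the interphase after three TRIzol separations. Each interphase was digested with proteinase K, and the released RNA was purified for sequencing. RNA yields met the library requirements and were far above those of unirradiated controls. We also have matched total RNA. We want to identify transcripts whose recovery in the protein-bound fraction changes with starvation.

A few crosslinks can carry a transcript to the interphase, even when most of its bound proteins remain unlinked. UV can therefore recover RNA well but protein poorly. When proteins are the readout and material is limited, fixing with 0.1% formaldehyde for 10 minutes recovers much more. Here the protein is digested away and only RNA is measured, so that shortfall does not apply. We will keep the UV preparations, sequence them alongside total RNA, and test whether each transcript's interphase-to-total ratio changes with starvation across biological replicates.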